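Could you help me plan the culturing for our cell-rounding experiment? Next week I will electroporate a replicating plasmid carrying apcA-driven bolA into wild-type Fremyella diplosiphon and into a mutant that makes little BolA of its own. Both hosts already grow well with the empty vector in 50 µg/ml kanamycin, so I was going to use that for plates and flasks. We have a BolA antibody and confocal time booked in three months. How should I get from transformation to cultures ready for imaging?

Change the kanamycin before anything else. Expect the wild-type overexpressor to tolerate only about a tenth of your usual dose, or a little less. Even 10 µg/ml could cost you every flask. The likely reason is that strong selection favors high plasmid copy number, which drives BolA to lethal levels.

1. Include low-dose plates when you select transformants. Plate doses have not been established, so spread each transformation over several concentrations, down to a few µg/ml.

2. Start wild-type transformants in liquid at 3.5 µg/ml, and regard that as their probable ceiling. Keep a backup near 2 µg/ml. Start the mutant near a fifteenth of your usual dose too.

3. Test each host separately at 50, 25, 12.5, 6.25, 3.1 and 1.6 µg/ml. The mutant may tolerate somewhat more because it begins with less BolA, but plan on single digits there as well.

4. Put untransformed cells through the same concentrations to learn which ones really select.

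5. Carry everything through several subcultures, even if time is tight. A flask can grow at first on about four times the dose it can sustain, then collapse a few transfers later. Spin down a sample at each transfer. Blue or pink supernatant means cells are lysing and releasing phycobiliproteins.

6. For each host, settle on a dose that gives growth every time, no lysis and a retained plasmid. If untransformed cells survive it too, work from early passages and verify the plasmid often. Do not raise the dose into the range that causes lysis.

7. Immunoblot for BolA against the empty-vector strain at the final dose. Weak selection can still give overexpression, but detecting the plasmid does not prove it.

8. Grow your imaging controls at the same low dose as their matching overexpressors.

These starting values rest on limited culture observations, and the copy-number explanation is untested. Begin the series as soon as you have transformants, so that your own passages confirm the doses before the confocal session.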